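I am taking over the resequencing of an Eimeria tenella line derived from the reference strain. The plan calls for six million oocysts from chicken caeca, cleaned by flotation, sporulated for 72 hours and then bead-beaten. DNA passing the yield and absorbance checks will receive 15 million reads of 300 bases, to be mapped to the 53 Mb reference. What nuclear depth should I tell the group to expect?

Most people would first worry about reads failing to map through divergence, but this line descends from the reference strain itself. What bothers me is that every check measures an aggregate, while the forecast concerns one part of it. When unwanted material gives the same response as wanted material, the wanted part looks bigger than it is. In plant sugar engineering, loss of binding by a sugar-recognising protein is taken for complete conversion, although chains that simply lack that sugar fail to bind too.

Chicken and bacterial DNA would pass my checks perfectly well, and probably survives flotation. Simple arithmetic promises about 85×, but at 72 hours I should be prepared for less than 1×, with nearly the whole run lost.

What helps is a matter of experience with this parasite, and there isn't much of it. Coverage keeps improving long after sporulation, reaching roughly 9× by five weeks, probably because the foreign DNA decays. Organelles account for only about 6% of parasite DNA, so they give me no reason to extract early.

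I will ask to keep the oocysts in 2% potassium dichromate, agitated at about 21°C, for five weeks from harvest, then wash and break them. A yield far beyond 3 µg would suggest lingering contamination. I will quote about 9× for the aged material, subject to a pilot run.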